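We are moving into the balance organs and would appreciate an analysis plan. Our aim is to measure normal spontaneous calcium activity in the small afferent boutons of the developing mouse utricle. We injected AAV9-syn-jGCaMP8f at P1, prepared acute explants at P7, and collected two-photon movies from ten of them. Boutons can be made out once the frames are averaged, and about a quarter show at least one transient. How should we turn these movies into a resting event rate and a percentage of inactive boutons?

A quick count would call three quarters of your boutons inactive when many may just be too faint to read. Needing to average frames to see them is a warning. In cochlear terminals, this injection can give roughly an order of magnitude fewer detections than transgenic GCaMP6, apparently through low expression. That account is tentative and may not carry over to the utricle, so check it directly.

1. Begin with a transgenic reference, which matters more than any analysis setting. Try Snap25-GCaMP6s, confirming that utricular boutons are bright in living tissue. Staining fixed tissue cannot tell you this.
2. Match age, dissection, solution, temperature and imaging conditions between transgenic and injected preparations. Avoid epithelial damage, sample the same regions, and acquire at least five minutes per field.
3. Correct drift. Replace any out-of-focus frames so that timing is retained, and bridge those trace segments by interpolation.
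4. Find boutons in the averaged image with top-hat filtering followed by Voronoi-Otsu labelling. Link them to neighbouring hair cells, consulting trace correlations where needed.
5. Subtract baseline F0 from each trace and divide by F0. Start with the cochlear criteria of height above twice the trace's standard deviation and duration over 200 ms at half maximum, checking that they suit your signals.
6. Calculate events per recorded minute. For totals per hair cell, combine peaks that fall within one second.
7. Compare the groups, and examine rate against resting fluorescence and noise. Cochlear rates are not a benchmark for this organ.

If injected boutons are dimmer and quieter, use the transgenic baseline and present your existing values as lower bounds. Normalising to labelled boutons would leave the loss untouched. If the groups agree, the virus is reasonable for this preparation. In either case, report the percentage of visible boutons with detected activity over the stated duration, because even transgenic labelling may miss events.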